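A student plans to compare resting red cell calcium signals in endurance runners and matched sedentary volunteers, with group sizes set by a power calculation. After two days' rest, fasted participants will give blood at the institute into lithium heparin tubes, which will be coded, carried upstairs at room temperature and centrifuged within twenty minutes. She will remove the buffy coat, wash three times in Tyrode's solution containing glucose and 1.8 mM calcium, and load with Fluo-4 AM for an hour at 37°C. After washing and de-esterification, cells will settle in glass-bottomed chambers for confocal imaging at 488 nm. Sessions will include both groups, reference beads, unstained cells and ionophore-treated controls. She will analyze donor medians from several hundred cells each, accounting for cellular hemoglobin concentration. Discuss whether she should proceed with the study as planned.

Red cells are awkward subjects for calcium imaging because hemoglobin absorbs both excitation and emitted light, so I look first at the dye. Ultraviolet ratiometric indicators such as Fura-2 are badly distorted in these cells, whereas Fluo-4 at 488 nm remains workable. Runners could differ in cellular hemoglobin concentration, creating an apparent calcium difference, but she accounts for that. Unstained cells establish autofluorescence, beads track instrument drift, and ionophore controls show that the dye has loaded and responds. Fluo-4 will not readily give absolute concentrations, but her stated aim is to compare signals.

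I then follow the blood from arm to microscope. Heparin leaves extracellular calcium largely available, unlike EDTA or citrate, and the lithium is washed away. Twenty minutes at room temperature is too short for meaningful ATP depletion, and glucose keeps the calcium pump supplied during loading. Physiological calcium in the washes preserves the normal inward gradient. Removing the buffy coat and imaging individual cells make contamination by bright leukocytes or platelets unlikely to matter.

Centrifugation and contact with glass could open mechanosensitive channels and brighten some cells. However, the de-esterification period allows recovery from washing, settling is gentle, both groups receive the same handling, and donor medians resist a small number of activated cells. Those medians would miss a change confined to a rare subpopulation, but they suit a question about typical resting cells. Runners may also have younger red cells because of faster turnover. I regard that as a possible explanation for a real group difference, and it would not invalidate the comparison. Two days of rest and fasting limit the immediate effects of exercise and meals.

I think she should proceed as planned. I am fairly confident that the remaining risk of a handling or optical artifact producing a misleading group difference is low, since the problems particular to red cells are already addressed by her choice of dye, medium and controls.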